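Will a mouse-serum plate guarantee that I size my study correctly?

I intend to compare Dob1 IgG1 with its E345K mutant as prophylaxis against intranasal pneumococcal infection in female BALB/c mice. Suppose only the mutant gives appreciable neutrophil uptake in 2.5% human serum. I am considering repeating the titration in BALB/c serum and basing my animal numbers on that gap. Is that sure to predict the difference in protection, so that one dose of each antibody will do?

An uptake curve comes from bacteria coated in one species' diluted serum, and it cannot establish that an antibody is inactive in another species. Wild-type Dob1 can look nearly inert in human serum yet drive uptake in mouse serum and protect mice. Sizing from the human curves alone can therefore leave you underpowered.

Still, the answer is no. Mouse serum isn't established as a better predictor of protection. Its greater support for uptake might explain why the parent protects, but so might undiluted complement, Fc receptors, or clearance by the liver and spleen.

Run the plate anyway, since it costs little. Titrate both antibodies against your challenge strain in both sera, at 2.5% and one higher concentration, with the same human neutrophils. Include no-antibody, irrelevant-IgG and heat-inactivated controls. If the gap in raw fluorescence narrows, size for a smaller advantage.

The mutant can win at equal doses while roughly triple the parent protects about as well. Whatever the plate shows, run buffer, 100 µg of mutant, and both 100 and 300 µg of parent.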